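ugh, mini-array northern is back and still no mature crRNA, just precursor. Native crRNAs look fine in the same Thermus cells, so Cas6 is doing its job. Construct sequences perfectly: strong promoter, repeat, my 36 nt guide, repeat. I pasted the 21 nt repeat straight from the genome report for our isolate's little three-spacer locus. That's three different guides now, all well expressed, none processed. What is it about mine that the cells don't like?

Your repeat is very probably truncated. Thermus repeats usually run about 28 to 37 nt, so 21 is suspiciously short. With only four copies to compare, a repeat finder can be misled by one degenerate copy and report just the shared core. Your construct would then lack part of the hairpin or cleavage site that Cas6 needs, which explains why three different guides failed while the native crRNAs are fine.

You can check this in ten minutes. Pull the raw locus sequence and align all four repeats with 20 nt of flank on each side. Look for conservation beyond the annotated boundaries, especially in the three copies nearest the leader. The giveaway is that the reported spacers begin or end with the same bases, which really belong to the repeat. Compare with any other arrays in your isolate and with Thermus repeats in CRISPRCasdb.

Then rebuild with the full leader-proximal repeat on both sides of one existing guide. Recheck the guide length too: if 36 nt came from that report, it may be inflated by the missing repeat bases. Confirm the orientation before ordering, since reports often give the repeat on whichever strand was assembled, and a reversed repeat is the next likeliest cause. A strand-specific probe that detects this locus's native crRNA tells you which way it is transcribed.

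On the next northern, run the old and new constructs beside an empty-vector control, probing for your guide. You want a discrete band near native crRNA size.

If the corrected version still isn't processed, check whether the native crRNAs you saw actually come from this little locus. Thermus often carries several arrays with different repeats, and this one could be a relic. In that case, copy the leader and full repeat from an array that you know is processed and that serves the effector you want to use.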